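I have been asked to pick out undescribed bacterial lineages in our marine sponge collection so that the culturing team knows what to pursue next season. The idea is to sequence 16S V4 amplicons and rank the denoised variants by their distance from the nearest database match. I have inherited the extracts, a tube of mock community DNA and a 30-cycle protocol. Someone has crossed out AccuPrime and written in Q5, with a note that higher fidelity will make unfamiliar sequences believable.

A chimera of two ordinary bacteria would look unfamiliar too, and fidelity doesn't predict those. Q5 could give me several times more. Denoising will fix most wrong bases, but my caller will miss many chimeras. Enzyme rankings are uncertain, so I'll first sequence the mock with both, at 30 cycles and below. I'll generate all its two-parent chimeras and take the percentage of reads fitting one at least three bases better than any reference. The sponges get whichever condition scores lowest with decent yield and denoised accuracy. Then I can rank candidates.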